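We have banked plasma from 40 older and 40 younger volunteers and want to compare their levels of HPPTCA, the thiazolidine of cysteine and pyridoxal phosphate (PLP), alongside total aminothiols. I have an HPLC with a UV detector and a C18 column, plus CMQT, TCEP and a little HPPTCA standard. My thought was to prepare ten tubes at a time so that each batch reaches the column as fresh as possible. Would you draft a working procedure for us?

In CMQT-treated plasma, the HPPTCA peak keeps growing for about five hours after acid is added at room temperature, then remains level for 48 hours or more. Cysteine stays almost unchanged. The likely reason is that acid frees HPPTCA's ring-bound sulfur for the unspent label to trap. Your freshest extracts would thus show little or no HPPTCA, so build the day around a wait.

1. Establish the timing first, since it comes from just one laboratory and the temperature was not optimized. Inject a trial preparation each hour and again a day later. Redo this if you alter temperature, acid or reagent excess.
2. Spike pooled plasma with 1–100 µM HPPTCA and retain an unspiked portion. Store the stock in darkness at 4 °C and discard it after four hours.
3. To 50 µL of sample or calibrator, add 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M TCEP. Incubate for 15 minutes.
4. Introduce 10 µL of 0.1 M CMQT, followed after five minutes by 10 µL of 3 M perchloric acid.
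5. Let every tube stand for five hours at room temperature. This step matters most. The reaction is still running, so avoid ice, neutralization and anything that removes CMQT.
6. Spin for ten minutes at 12,000 × g and 4 °C. Supernatants can wait at room temperature, provided all are injected on the plateau.
7. Elute with 0.1 M trichloroacetic acid (pH 1.7) and an eight-minute gradient of 11–40% acetonitrile, reading at 355 nm. HPPTCA precedes the aminothiols.
8. Quantify by peak height, subtracting the unspiked pool from the calibrators. Percentage recovery is 100 × (spiked result − unspiked result) / added concentration.
9. Verify that cysteine, cystine and PLP separately produce no matching peak. Sodium hydroxide pretreatment of plasma ultrafiltrate should abolish the peak and increase cysteine.

Interpret absolute concentrations cautiously. Reported levels, in the tens of micromolar, are around a thousand times plasma PLP and await independent confirmation.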